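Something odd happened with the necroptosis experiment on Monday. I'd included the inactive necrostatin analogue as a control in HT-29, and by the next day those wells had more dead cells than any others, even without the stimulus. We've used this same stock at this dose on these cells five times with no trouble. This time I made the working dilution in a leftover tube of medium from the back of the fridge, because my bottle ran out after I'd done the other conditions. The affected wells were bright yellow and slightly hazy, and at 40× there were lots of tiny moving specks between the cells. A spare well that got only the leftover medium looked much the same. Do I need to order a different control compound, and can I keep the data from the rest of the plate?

You don't need a different compound. The leftover medium was almost certainly contaminated with bacteria: yellow, hazy wells with moving specks are typical, and your spare well showed the same thing without any analogue. Five clean runs with that stock point the same way.

Exclude every well that received that medium. The other conditions were made from your own bottle, so they are probably usable if those wells were clear, had no specks at 40×, and gave the usual untreated viability and response to the stimulus. Look hardest at the neighbours of the affected wells and anything pipetted after them. Even so, this plate has no valid inactive control, so keep it as supporting data, note the contamination, and repeat the whole experiment for the figure.

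Before the repeat:

- Disinfect and discard the leftover medium and working dilution, and the plate once you have recorded what you need. Tell anyone else who may have used that tube.
- Wipe the incubator shelf and hood, and check your HT-29 flasks over the next couple of days. If they stay clean, carry on with them.
- Think about whether a tip went back into the analogue stock after touching that medium. Bacteria won't grow in neat DMSO, but take a fresh aliquot if there is any doubt.
- Make up enough medium for the whole plate plus about 20%, and prepare every condition from that one bottle with matched DMSO. This also stops differences in medium age or serum from looking like compound effects.

Include the analogue with and without the stimulus, plus a cell-free well of medium and another containing the analogue dilution. I'd expect the analogue to look like vehicle again. If only wells containing it turn cloudy, replace the aliquot, and if untreated cells turn cloudy while the cell-free wells stay clear, thaw a new vial.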